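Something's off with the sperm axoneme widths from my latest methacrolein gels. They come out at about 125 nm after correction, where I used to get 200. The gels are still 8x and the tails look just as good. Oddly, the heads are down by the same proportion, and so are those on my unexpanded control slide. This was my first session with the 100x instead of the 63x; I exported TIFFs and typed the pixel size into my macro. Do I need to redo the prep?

No, keep the prep. Your unexpanded control shrank by the same proportion, so this is almost certainly a calibration error. The ratio is telling, too: 125/200 is 0.625, almost exactly 63/100.

The pixel size being applied is too small. Simply keeping the old 63x value would have inflated the widths to about 317 nm, so check these instead:

1. The objective correction may have been applied twice. If you typed in the 100x pixel size and the macro also rescales for magnification, or you scaled an already correct value by 0.63, you would get this result. Look for a hard-coded factor and set the scale only once.
2. The typed value may belong to another configuration. Assuming a 1.6x magnification changer that wasn't in the light path gives the same error. Pixel size is camera pixel pitch times binning, divided by total magnification, so an unbinned 6.5 µm camera gives 65 nm at 100x and 103 nm at 63x. On a point scanner, use the metadata, since zoom and frame size also matter.
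3. The export may have resampled the images. Check that the TIFFs have the same pixel dimensions as the originals, and export again at full resolution if they don't.

The quickest test is to open an original control file in Fiji through Bio-Formats and measure a head by hand. If it is the usual size, the fault lies in the export, typed value or macro. If it is still small, image a stage micrometer with the same settings, because the stored calibration or recorded objective may be wrong.

Once you have the true pixel size, rerun the macro on your existing images rather than multiplying the results by 1.6, as any size filters or fitting windows in physical units will have been affected too. Having the macro read the calibration from the original file and print it beside each result should prevent a repeat.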